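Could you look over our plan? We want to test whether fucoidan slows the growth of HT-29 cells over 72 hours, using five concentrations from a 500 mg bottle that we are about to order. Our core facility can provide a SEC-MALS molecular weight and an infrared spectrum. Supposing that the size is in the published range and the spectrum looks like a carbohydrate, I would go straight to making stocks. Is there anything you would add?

Establish composition before making stocks. One product labeled fucoidan passes both your tests with mannitol as its only detectable sugar, no detectable fucose and hardly any sulfur. Reject your bottle if the infrared sulfate band, near 1210–1260 cm⁻¹, is absent. If it is there, hydrolyze 10 mg in 2 M trifluoroacetic acid (120 °C, 2 hours), dry, redissolve and measure sugars by HPAEC-PAD, including mannitol as a standard. From combustion analysis, estimate sulfates per sugar as 2.25 × (%S/%C). Treat the cells only if fucose is a main sugar and sulfate is abundant, ideally approaching one per sugar.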